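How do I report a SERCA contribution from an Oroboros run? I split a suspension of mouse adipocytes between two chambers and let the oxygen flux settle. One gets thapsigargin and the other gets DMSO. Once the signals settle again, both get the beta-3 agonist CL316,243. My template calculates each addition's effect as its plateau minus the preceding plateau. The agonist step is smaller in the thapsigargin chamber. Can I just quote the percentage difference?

In a sequential titration, each step starts wherever the previous addition left the cells. If thapsigargin raises resting flux and the agonist still takes both chambers to the same level, your last step shrinks although stimulated respiration is intact.

Mark three regions per chamber: before any addition, after thapsigargin or DMSO, and at maximal stimulation. The second minus the first reveals the drug's own effect. The third minus the first is the total rise. Across preparations, quote 100 × (1 − mean treated total rise / mean control total rise). Suggest SERCA dependence only if that rise falls without toxicity.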